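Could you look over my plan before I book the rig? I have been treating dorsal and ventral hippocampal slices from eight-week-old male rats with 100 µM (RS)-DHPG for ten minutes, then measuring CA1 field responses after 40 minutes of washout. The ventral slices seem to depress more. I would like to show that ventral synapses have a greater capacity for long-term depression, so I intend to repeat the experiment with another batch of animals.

Your 100 µM sits on the steep part of both regions' concentration-response curves. It gives only about half-maximal long-term depression (LTD), with an EC50 near 120 µM dorsally and 70 µM ventrally. Greater sensitivity could therefore masquerade as greater capacity, however many animals you add.

Spend the new batch on vehicle, 10, 30, 100, 300 and 1,000 µM in separate slices, adding 3 mM dorsally. Expect the dorsal plateau to need about 1 mM, though the evidence is slim enough that you should verify it. Keep the cutting method constant.

Regress field EPSP slope on fibre volley amplitude before and after treatment, and take LTD (%) as 100 × (1 − gradient after / gradient before). Fit LTD = maximum × C^h / (EC50^h + C^h), with concentration C and a free Hill slope h. Compare maxima and EC50 values separately by extra sum-of-squares F tests.

Claim greater capacity only if each region's top two concentrations agree and the well-constrained maxima differ. At those concentrations, also confirm stable fibre volleys and blockade by combined mGlu1 and mGlu5 antagonists.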